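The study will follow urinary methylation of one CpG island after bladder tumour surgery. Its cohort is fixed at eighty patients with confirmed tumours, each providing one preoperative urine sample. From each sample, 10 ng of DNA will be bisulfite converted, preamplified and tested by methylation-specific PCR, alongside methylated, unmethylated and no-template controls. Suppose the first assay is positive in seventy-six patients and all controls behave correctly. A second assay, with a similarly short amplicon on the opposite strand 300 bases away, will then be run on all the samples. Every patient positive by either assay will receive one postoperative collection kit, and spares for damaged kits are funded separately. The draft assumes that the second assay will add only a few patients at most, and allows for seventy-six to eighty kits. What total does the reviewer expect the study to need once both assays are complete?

Only four patients remain who could add to the kit count. The seventy-six already positive qualify whatever the second assay shows, and a patient positive twice still receives one kit. With the cohort fixed and spares funded elsewhere, the total has to lie between seventy-six and eighty.

Could the second assay disagree substantially with the first? After bisulfite conversion the two strands are no longer complementary, so the assays read different templates, and methylation can vary over 300 bases. Conversion also damages DNA. Ten nanograms represents only about 3,000 copies of the locus before those losses, and preamplification cannot restore a rare tumour molecule that has been destroyed. A second target therefore gives a real second chance of detection. That could add many patients if the first assay had missed many, but it has already detected 95%. The similar amplicon lengths also give neither assay much advantage with fragmented urinary DNA.

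Incomplete conversion or contamination during preamplification could produce false positives. The correctly behaving unmethylated and no-template controls make a general failure of either kind unlikely. They do not prove that every signal comes from a tumour, which will matter when the follow-up results are interpreted, but kits are allocated on positivity alone. Even a second assay that called everyone positive would bring the total only to eighty.

Where within the range will it land? Some of the four negative patients may have tumours that are unmethylated across this island, or may have shed too little tumour DNA for either assay. Others may have been missed through chance or patchy methylation. I have no basis for separating these explanations in four people, though recovering one or two seems more plausible than recovering all of them.

I expect the study to need about seventy-seven or seventy-eight kits. The exact figure is a guess, but the limit of eighty is certain under these rules, so I would approve the draft allowance as it stands.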